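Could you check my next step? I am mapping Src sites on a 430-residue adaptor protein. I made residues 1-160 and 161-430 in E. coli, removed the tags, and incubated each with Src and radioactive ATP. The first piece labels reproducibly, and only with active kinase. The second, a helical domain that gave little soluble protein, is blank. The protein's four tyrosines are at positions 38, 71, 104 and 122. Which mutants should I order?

Most people would start by mutating the candidates in the labeled piece, and you should do just that.

A blank from a poorly soluble bacterial fragment deserves more work when the fragment contains predicted sites. Misfolding may hide a residue that a shorter piece would present well, so you would test nested pieces before dropping the region. But Src phosphorylates tyrosine, and all four of yours lie in residues 1-160. The helical domain has no acceptor for shortening to uncover, so set it aside.

1. Order the four single tyrosine-to-phenylalanine mutants and the quadruple mutant in the 1-160 construct.
2. Assay them beside the wild type, with kinase-dead and no-substrate controls.
3. Compare background-subtracted signal per mole of substrate. The quadruple mutant should fall to background, while partial losses in single mutants would suggest several sites.
4. Seek the same phosphorylation in native protein, since a fragment can expose residues that are normally buried.

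Then take the confirmed, conserved sites into functional tests, including any that label weakly.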